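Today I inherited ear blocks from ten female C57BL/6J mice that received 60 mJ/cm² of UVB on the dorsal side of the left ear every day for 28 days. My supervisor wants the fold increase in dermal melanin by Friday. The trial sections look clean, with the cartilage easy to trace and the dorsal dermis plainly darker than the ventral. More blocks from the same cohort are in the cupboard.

My first job is to search that cupboard for matched shams. Dorsal over ventral would be quick, but this regimen can push ventral dermal melanin below normal while the sum barely moves. If baselines match and the total holds, a ratio R means a real fold change of only 2R/(1 + R), so an apparent fourfold rise would be 1.6-fold. I cannot use that as a correction, because it assumes what I need to measure.

I'll stain sham and UVB sections in one run and use one threshold. On each side I'll trace dermis apart from epidermis, take melanin area per millimeter of ear, and reduce the sections to one mean per mouse.

Friday's table gets three dermal rows with confidence intervals: dorsal over sham dorsal, ventral over sham ventral, and sum over sham sum. If the faces diverge and the sum looks steady, I'll write "altered distribution," without claiming that pigment migrated or was exactly conserved. If no shams exist, all I can report is how unequal the faces are.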